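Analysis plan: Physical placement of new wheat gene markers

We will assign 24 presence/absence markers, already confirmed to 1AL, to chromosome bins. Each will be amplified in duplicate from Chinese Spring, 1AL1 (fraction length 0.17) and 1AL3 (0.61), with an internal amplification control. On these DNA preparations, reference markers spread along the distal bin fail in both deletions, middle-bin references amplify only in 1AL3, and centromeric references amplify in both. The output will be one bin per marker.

A band misleads when a deletion stock still carries sequence from beyond its stated breakpoint, as 1AL6 does for some distal markers. The sign is a set of losses that fail to nest across lines. Our panel consists of 1AL1 and 1AL3, and the reference markers nest as their breakpoints predict, so we will use ordinary scoring. Markers present in both lines will be assigned between the centromere and 0.17, those present only in 1AL3 to 0.17–0.61, and those absent from both to 0.61–1.00. No additional lines are needed.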